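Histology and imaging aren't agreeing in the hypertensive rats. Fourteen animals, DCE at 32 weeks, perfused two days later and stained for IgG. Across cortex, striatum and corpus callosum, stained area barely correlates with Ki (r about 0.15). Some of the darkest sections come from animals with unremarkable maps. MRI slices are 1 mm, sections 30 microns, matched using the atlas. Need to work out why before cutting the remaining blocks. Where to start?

Start with the perfusion quality of the darkest sections. My best bet is residual blood, since plasma holds so much IgG that a poor flush can swamp real leakage. The existing slides and maps should separate the main possibilities, likeliest first.

1. The IgG is still inside vessels. At high power, sharp vascular profiles and retained red cells indicate poor washout, while diffuse perivascular halos indicate leakage. Co-staining spare sections with lectin or collagen IV would allow scoring of extravascular IgG alone.

2. The methods measure different leaks. Ki captures passage of a tracer under 1 kDa during one scan, whereas IgG is 150 kDa and accumulates over days or longer. A resealed leak or small bleed could therefore be dark with normal Ki. Perls and Iba1 on adjacent sections would help identify older lesions to analyse separately. Ki also scales with vessel surface, so fewer but leakier vessels can give a normal value. Damaged tissue doesn't always lose surface, so check vessel length and diameter on the co-stain.

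3. The sampling doesn't match. One section covers 3% of an MRI slice, so a focal leak can dominate it yet vanish in the voxel average. Enlarged ventricles also undermine atlas matching. The fix is five or six sections per slice, aligned to each animal's own structural scan.

4. One measurement is mostly noise. If Ki scatters around zero, especially in the thin corpus callosum, refit region-averaged curves and check the input functions. If darkness follows staining batch, restain together and measure background-corrected optical density, which avoids an arbitrary area threshold.

The quickest first pass is to score all fourteen blind for luminal versus parenchymal staining, then replot each region separately with poorly flushed animals marked. Median eminence, if already cut, makes a useful positive control. After that, I'd cut just one discordant and one concordant block at the denser spacing.

With fourteen animals, an r of 0.15 has a 95% interval of roughly -0.4 to 0.6, so moderate agreement isn't excluded. If the mismatch survives these checks, I'd report the two as separate measures of current leakage rate and accumulated leakage.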